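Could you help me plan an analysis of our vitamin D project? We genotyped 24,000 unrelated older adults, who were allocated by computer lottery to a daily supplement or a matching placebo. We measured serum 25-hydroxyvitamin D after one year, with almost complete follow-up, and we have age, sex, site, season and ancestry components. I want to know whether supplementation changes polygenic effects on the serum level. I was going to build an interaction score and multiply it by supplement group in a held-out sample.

Your plan is sound. That kind of product becomes misleading when the exposure is a heritable trait whose genetic effects might be modified by the outcome. The measured exposure then carries the outcome into the product, and you would need to substitute the exposure's polygenic score and test both directions.

Your groups, however, came from a lottery. Neither genotype nor serum level could influence allocation, so the direction is known. A polygenic score for allocation would be pure noise. Use the recorded group, as follows.

1. Code E as 1 for supplement and 0 for placebo. Use the assigned group, because the number of capsules people actually took was not randomized. Standardize the one-year serum level as Y.
2. Divide participants at random into discovery and target sets, about 80:20, with both arms represented in each.
3. In discovery, fit Y ~ aⱼGⱼ + E + bⱼ(Gⱼ×E) + covariates for each variant dosage Gⱼ, using the covariates you listed.
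4. For the target participants, compute S_add = ΣaⱼGⱼ and S_int = ΣbⱼGⱼ, then standardize both scores.
5. Fit Y = β₀ + β₁S_add + β₂E + β₃S_int + β₄(S_int×E) + covariates + ε, retaining all the main effects.
6. Test β₄ = 0 with heteroskedasticity-robust standard errors. These matter because supplementation may change the spread of serum levels as well as the mean, which can make ordinary standard errors unreliable.
7. Correct for multiple testing if you examine further outcomes. There is no reverse analysis to run.

Interaction weights are noisy, and your target set will hold only 4,800 people, so check power beforehand. Simulate outcomes on your own genotypes with and without an interaction, and with equal and unequal residual variance between arms. That will also show whether the test is calibrated.

A significant positive β₄ would support the conclusion that assignment to the supplement modifies polygenic effects on serum vitamin D. A null result tells you little unless power was adequate.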